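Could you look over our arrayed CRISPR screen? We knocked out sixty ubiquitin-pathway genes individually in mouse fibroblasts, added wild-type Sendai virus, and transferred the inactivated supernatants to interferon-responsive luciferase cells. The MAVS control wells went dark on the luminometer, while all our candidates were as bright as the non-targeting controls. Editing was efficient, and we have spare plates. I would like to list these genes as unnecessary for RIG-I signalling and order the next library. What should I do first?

Screens usually discard whatever matches the controls, but wild-type Sendai can induce normal interferon despite a missing contributor. Your MAVS wells only prove that you can detect a core defect. First, rescreen with established C- or V-deficient Sendai beside the wild type, matching dose and time, and add transfected in vitro-transcribed double-stranded RNA. Measure IL-6 for NF-κB and early non-α4 IFNα transcripts for IRF7, alongside IRF3 activation, because branches can fail separately. Confirm hits by restoring the gene. Evidence for such masking rests on one adaptor, so only rescreening will tell you whether you missed any.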